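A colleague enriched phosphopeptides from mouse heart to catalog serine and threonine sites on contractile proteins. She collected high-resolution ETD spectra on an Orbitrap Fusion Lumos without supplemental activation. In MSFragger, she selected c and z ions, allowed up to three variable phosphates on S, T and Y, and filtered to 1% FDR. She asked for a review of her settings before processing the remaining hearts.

Keep phosphate as a variable modification, just as she has it. Replacing it entirely with labile mass offsets pays off in HCD at around NCE 35 or above, where collisions remove most serine and threonine phosphates and leave few fragments carrying them.

Her spectra came from ETD, which breaks the backbone while largely preserving modifications. The phosphorylated c and z ions that her search predicts should therefore be present, supporting both sequence and position. The setup is sound, and she can process the other hearts and localize sites as usual.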